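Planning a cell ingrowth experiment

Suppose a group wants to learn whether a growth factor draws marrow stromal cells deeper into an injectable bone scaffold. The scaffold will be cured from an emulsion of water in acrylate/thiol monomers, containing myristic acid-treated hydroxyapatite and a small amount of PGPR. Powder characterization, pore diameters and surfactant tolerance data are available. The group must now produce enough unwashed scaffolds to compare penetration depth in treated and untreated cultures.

Penetration depth says little about a growth factor if cells have no passages to follow. With scarce surfactant, those passages can depend on the order of mixing. Combining PGPR with the particles initially may prevent a stable emulsion, while introducing it into the completed emulsion may yield sealed cavities. It should therefore enter, diluted in monomer, just ahead of the final water portion. The suggested explanation is that this water offers new interface after most particles have become anchored.

Preparation begins with sieved particles of approximately 50 nm. Their coating coverage is f/(M × S), where f is fractional thermogravimetric loss over 200–600 °C, M is the acid's molar mass and S is specific surface area. The target is 17–38 µmol/m². Disperse 8.5 wt% particles and the initiator in monomers of 6–7 cP by centrifugal mixing (2,500 rpm, 2.5 minutes). Set aside PGPR, at 2.5 wt% of monomer, in an equal mass of the formulation's thiol.

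Next, measure 1% w/v calcium chloride solution, which restrains ripening, to supply about 68% of the total volume. Incorporate the first and second thirds separately by shaking in 25-second bursts. Shaking matters because centrifugal mixers suited to surfactant emulsions may fail with particles. Add the PGPR solution, then the last third, shake until homogeneous, and cure.

Before culture, establish by electron microscopy that fractured samples have windows. Verify surface mineral with alizarin red and cell tolerance on unextracted material. Vary the stabilizers independently, remembering that more surfactant gives more open but smaller pores and slightly poorer viability, whereas more particles aid attachment but can close pores.

Expect only modest interconnection from these starting values, with no assurance of infiltration. Because findings differ among laboratories, first compare initial, intermediate and final addition at a constant dose, and confirm that cells can enter the chosen foam.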